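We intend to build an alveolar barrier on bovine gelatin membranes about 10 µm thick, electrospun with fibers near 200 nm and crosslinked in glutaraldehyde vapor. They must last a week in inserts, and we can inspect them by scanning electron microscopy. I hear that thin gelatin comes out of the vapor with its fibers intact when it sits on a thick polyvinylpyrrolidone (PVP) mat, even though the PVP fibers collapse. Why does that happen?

What you heard holds for porcine type A gelatin. On thick PVP, its fibers keep their shape and diameter through 60–120 minutes over 15–25% glutaraldehyde at room temperature, while the backing becomes a brittle film. The PVP could be taking up water that would otherwise swell the gelatin, it could simply be holding the fibers in place, or the gelatin could be tolerating a short exposure without any help. The reason it can be removed afterward is clear: glutaraldehyde links amine groups, which gelatin has and PVP lacks.

Bare fibers can fuse in humid vapor, so find out what your bovine material needs.

1. Spin about 175 µm of PVP. One recipe uses 1.3 MDa polymer at 10% w/v in ethanol, at 5 mL/h and 10 kV, with 20% relative humidity and 30 °C.
2. Spin your gelatin on top, and make bare and foil-backed mats in the same session.
3. Put equal areas into separate, identical closed jars in a fume hood, over 25% glutaraldehyde for 90 minutes at room temperature. Backed porcine gelatin then survives more than a week in buffered saline, while 15% gives a day at best. Soak spare pieces to confirm the lifetime of yours.
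4. Mount dry, gelatin toward the cells, without creasing, and immerse to dissolve the backing.
5. Quench, for example with four hours in 2 M glycine, then wash twice in buffered saline and soak in medium.
6. Compare fiber diameter and pore area as spun, after the vapor and after washing.

If only the PVP group stays fibrous, moisture uptake becomes more plausible. If foil does equally well and bare mats fuse, that points toward anchoring. If bare mats stay fibrous and mount without damage, use them. Should they fail on either count, take the PVP stack forward, provided its washed fibers look sound.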